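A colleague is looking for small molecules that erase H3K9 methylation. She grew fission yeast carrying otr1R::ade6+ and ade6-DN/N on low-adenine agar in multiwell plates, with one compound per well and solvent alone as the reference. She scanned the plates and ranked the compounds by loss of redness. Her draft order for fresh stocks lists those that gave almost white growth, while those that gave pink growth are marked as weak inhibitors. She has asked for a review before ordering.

The order should wait, because the compounds marked weak may include the best ones. The ranking assumes that cells without H3K9 methylation are white. That is roughly true with ade6-m210, but in her ade6-DN/N background, deleting the methyltransferase gene clr4 leaves colonies distinctly pink. A perfect, specific inhibitor has no reason to look paler than the deletion.

Near-white growth could instead reflect disturbed chaperones, altered RNA polymerase II transcription or a failure to make pigment.

She should repeat the plating with solvent-treated clr4∆ cells carrying the same reporter and ade6 allele on every plate, and shortlist compounds that reproduce their shade. This also checks the premise, which matters because labs report mixed results and most of the evidence comes from mutants.

For the shortlist, she should look for a strong rise in tlh RNA by RT-qPCR, then test whether H3K9me2 drops to background at dg and tlh by ChIP, relative to act1. The white wells can go on a separate list, with reporter RT-qPCR to determine whether they are desilenced at all.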